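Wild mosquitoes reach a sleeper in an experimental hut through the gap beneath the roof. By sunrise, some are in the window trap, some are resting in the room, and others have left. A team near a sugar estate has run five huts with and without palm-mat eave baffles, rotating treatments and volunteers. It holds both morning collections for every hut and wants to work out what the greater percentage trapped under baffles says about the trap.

Let E mosquitoes enter, with a fraction t ending in the trap and a fraction r remaining in the room. The rest escape. The expected counts are T = Et and R = Er, so the share is

s = T/(T+R) = t/(t+r).

Entry has cancelled out, which means that s cannot reveal how many were caught. Baffles may change E, t and r together. Taking odds gives s/(1−s) = T/R. Writing b for baffled and o for open, the pooled odds ratio is

OR = (Tb/To)/(Rb/Ro).

Moving from 40% to 60% requires an OR of 2.25. Multiplying T by 2.25 achieves that, but so does leaving T alone and dividing R by 2.25. Rotation and significance tests on s cannot distinguish the two, so the procedure must start from the counts.

1. Set out T, R and T+R per hut-night under each configuration, treating anophelines and culicines separately.
2. Obtain each count's baffled-to-open ratio and confidence interval, controlling for hut, volunteer and date. Tb/To is the test of greater capture.
3. Put the pooled ratios into the equation to see which drives OR.
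4. Interpret last. A larger T with an undiminished total is consistent with diversion. An unchanged or smaller T with a smaller R means that emptier rooms raised the share, without evidence of extra capture. A falling total despite obstructed exits suggests a lower E. Without counts, leave the question open.

The same algebra governs percentages of a control hut's catch, so examine that denominator whenever controls are also baffled. To predict household performance, use the configuration closest to local homes, noting that escapees are omitted.

Because E is unobserved, restricted entry remains a hypothesis. Releasing known numbers indoors fixes E and removes that concern. The algebra is general, but field support is sparse and differs from lab to lab, so examine your own intervals, which may still allow a true gain.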